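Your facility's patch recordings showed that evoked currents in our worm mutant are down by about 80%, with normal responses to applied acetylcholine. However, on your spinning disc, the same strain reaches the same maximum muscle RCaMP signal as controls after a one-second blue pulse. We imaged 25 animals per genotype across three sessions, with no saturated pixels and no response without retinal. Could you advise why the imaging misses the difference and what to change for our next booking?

Peak muscle calcium does not reliably track release, so the two results are compatible. Worms with severe vesicle loading or priming defects can peak normally, probably because their muscle becomes more excitable, and instead fade sooner under sustained stimulation. A one-second pulse is too short to show that, yet may drive calcium or RCaMP to a plateau without any saturated pixels.

For the next booking, I suggest the following.

1. Reanalyse your existing movies for initial slope and time to half-maximum. A slower rise to the same peak would suggest a plateau effect.

2. Add continuous blue light at the end of each recording. Pilot 30 to 60 seconds, as single animals fade several times faster than pooled wells, which need two minutes. Subtract the blue-light offset, divide each trace by its own peak and compare a late window, fixed from the pilot. Earlier decline is likely but not certain, and would not identify the faulty step.

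3. Test 5, 10, 20, 50, 100 and 1,000 ms pulses, 30 seconds apart, in about five animals per genotype. Choose the duration giving roughly half the maximal control response, and lower the intensity if even the shortest gives a full response.

4. Record one plane at 50 frames/s or faster, cropping and binning as needed, with hardware-triggered pulses. Keep the imaging laser low, as it can weakly activate ChR2.

5. Average five brief pulses in about 15 animals per genotype, then give a one-second pulse. The short-to-long response ratio helps correct for differences in sensor expression.

Voltage-clamped acetylcholine responses would not reveal increased muscle excitability. Current-clamp recordings would test that, and the evoked currents remain your better measure of release.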